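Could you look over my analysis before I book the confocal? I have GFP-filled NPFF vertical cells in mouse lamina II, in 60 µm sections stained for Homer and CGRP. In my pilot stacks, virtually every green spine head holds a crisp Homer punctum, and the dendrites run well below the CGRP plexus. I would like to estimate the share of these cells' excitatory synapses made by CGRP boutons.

Your existing sections will do the job. Homer undercounts when a cell type's own synapses stain faintly, as on mouse GRPR neurons, whose spines often look empty amid brightly stained neighbours. Those cells call for Cre-dependent viral PSD95-tagRFP. Your spines consistently contain clear puncta, which is the check that matters, so go ahead with Homer.

1. Collect stacks with a 63×/1.4 objective at 0.3–0.5 µm steps.
2. Switch off the CGRP channel and mark Homer puncta inside green spines and shafts.
3. Where dendrites are tangled, choose one punctum per 3 µm grid square by a fixed rule. Gather at least 100 per region, using several regions and sections from each mouse.
4. Switch CGRP back on and divide the puncta apposed to labelled boutons by all those sampled.

Because your dendrites extend beyond the plexus, a sample taken inside it would overstate the overall CGRP contribution. Either report that value as specific to the plexus, or multiply it by the share of all the cells' puncta lying there.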